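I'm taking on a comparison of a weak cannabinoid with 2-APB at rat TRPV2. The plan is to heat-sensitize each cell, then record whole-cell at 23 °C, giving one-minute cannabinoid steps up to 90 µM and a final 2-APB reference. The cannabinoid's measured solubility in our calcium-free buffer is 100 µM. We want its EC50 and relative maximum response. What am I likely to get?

Anyone would first suspect precipitation, but the top concentration is within the solubility measured in this very buffer.

What bothers me is calling something a maximum after a preset wait. A slow response cut short looks just like a small one in a table of amplitudes, and making the system more sensitive doesn't guarantee that the wait is long enough.

In this case the sensitized channels should give visible currents, but weak cannabinoid responses at room temperature can be far from complete after minutes, for reasons nobody has pinned down. So I expect traces still sloping upward at each switch. I'd make the compound look less effective beside 2-APB than it is, and extract an EC50 from a warped curve. For this particular compound that's a suspicion, which the end of each step in a pilot recording should settle.

If those traces are still rising, priming needs warm recording to go with it. I'll take one cell per coverslip through a single drug-free ramp to about 60 °C, then hold it below threshold at 42 °C for the baseline, the cannabinoid series and the reference. Each step will last until its plateau, and I'll label the results as apparent values for heat-primed channels at 42 °C.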